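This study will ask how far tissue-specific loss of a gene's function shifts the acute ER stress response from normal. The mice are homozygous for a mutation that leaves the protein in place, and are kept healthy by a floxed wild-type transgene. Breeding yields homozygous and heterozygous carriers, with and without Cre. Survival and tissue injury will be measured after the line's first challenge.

Cre-negative heterozygous transgene carriers will define the normal response, with wild types added if haploinsufficiency is possible. Rescue that looks complete at rest fails lethally under acute ER stress in eIF2α S51A mice. Our line may share that weakness, which could cost us the controls or mask a phenotype. Cre-negative homozygotes will therefore be analyzed separately as possible partial loss-of-function mutants, whatever their transgene mRNA level. Unless they match heterozygous carriers under this same challenge, we will use them as comparators only for what deleting the transgene changes.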